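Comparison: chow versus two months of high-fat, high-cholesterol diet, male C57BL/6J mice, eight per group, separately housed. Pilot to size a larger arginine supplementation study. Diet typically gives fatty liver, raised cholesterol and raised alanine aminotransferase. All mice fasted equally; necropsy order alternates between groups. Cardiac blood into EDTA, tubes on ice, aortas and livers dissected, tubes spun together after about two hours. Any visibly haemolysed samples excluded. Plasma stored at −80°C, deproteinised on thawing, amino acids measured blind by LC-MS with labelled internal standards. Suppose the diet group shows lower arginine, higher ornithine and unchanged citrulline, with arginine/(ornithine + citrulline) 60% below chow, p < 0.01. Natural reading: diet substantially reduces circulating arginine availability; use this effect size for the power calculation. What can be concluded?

The LC-MS tells us what was in the tube when the proteins were removed. Labelled standards and blinding make that number trustworthy, but it only equals the circulating concentration if nothing changed after the bleed. Here we have two hours as whole blood, then a thaw with the enzymes still present.

Arginine down, ornithine up and citrulline unchanged is just what arginase would produce. Red cells are one source, and excluding visible haemolysis helps there. But hepatocytes are packed with arginase, and this diet typically makes them leak alanine aminotransferase. I'd expect arginase to leak with it, leaving the diet group with more enzyme in perfectly clear plasma.

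Would the handling stop it? Ice slows the reaction without abolishing it, and EDTA doesn't reliably strip the enzyme's tightly bound manganese. The plasma pool is only around 100 µM, so losing a few tenths of a micromole per litre each minute would remove a large share, with no tissues to replenish it. The ratio also counts each conversion twice. Starting from, say, 100 arginine, 60 ornithine and 50 citrulline, converting just 45 µM lowers it by about 60%.

Alternating the necropsies equalises the wait, but an equal wait with unequal enzyme still produces a group difference, and a consistent one that could easily give p < 0.01. Of course, leaked arginase could also lower arginine in the living mouse. These samples can't separate the two, and reassaying the stored plasma won't undo what happened before freezing.

So we can conclude that the processed samples differ, in a way consistent with more arginase activity. The reduction in circulating arginine could be substantial, small or absent, and using 60% risks badly underpowering the main study. I'd repeat a small comparison, splitting each bleed between the original handling and collection into an arginase inhibitor such as nor-NOHA with immediate spinning and deproteinisation. The power calculation should come from those protected aliquots.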